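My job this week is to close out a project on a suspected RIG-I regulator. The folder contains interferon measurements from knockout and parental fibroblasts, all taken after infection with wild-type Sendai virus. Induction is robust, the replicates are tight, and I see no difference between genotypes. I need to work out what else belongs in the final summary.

All those replicates repeat one stimulus, and wild-type Sendai can conceal a partial contribution even when induction is robust. That is documented for just one adaptor, but I should check before writing "dispensable". I will challenge both genotypes in parallel with the original virus, existing strains lacking C or V function, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Normal IRF3 activation would not clear the other branches, so I also want IL-6 for NF-κB and early non-α4 IFNα transcripts for IRF7. Until then, my summary leaves the question open.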